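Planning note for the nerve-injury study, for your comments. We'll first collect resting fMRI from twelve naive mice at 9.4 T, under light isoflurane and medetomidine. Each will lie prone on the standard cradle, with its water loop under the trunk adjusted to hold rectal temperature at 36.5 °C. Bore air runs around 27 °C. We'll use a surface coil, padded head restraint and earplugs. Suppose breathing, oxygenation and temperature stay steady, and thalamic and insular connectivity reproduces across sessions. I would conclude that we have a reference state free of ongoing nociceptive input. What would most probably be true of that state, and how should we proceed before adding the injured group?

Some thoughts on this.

Steady physiology and reproducible connectivity show that the state is repeatable. A constant noxious stimulus could be equally repeatable, and light anesthesia does not abolish nociceptive transmission, so the question is whether the setup supplies one.

Padding makes pressure from the head restraint a modest concern, and earplugs reduce scanner noise. Isoflurane can irritate airways, but a low dose with steady breathing makes that less worrying. Medetomidine alters connectivity, although it tends to dampen nociception. A surface coil at the head should add little heat during ordinary functional imaging.

The water loop, however, stimulates the skin as well as supporting core temperature. An anesthetized mouse produces less heat and loses it readily to 27 °C air. The deficit must be replaced through a small patch of belly, which therefore has to be warmer than the core. Medetomidine constricts skin vessels, and body weight compresses them, reducing their ability to carry that heat away. Because the loop is adjusted only to the rectal reading, nothing described prevents the contact from reaching the low forties, where heat nociceptors begin to respond and prolonged exposure can sensitize them. The animal cannot move away, and the rectal trace would look perfect throughout.

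The state most probably includes sustained warm input from the trunk, with a real risk of a nociceptive component. Whether it crosses that threshold is uncertain without the contact temperature, so it cannot yet be called free of nociception. Nerve injury can lower heat thresholds, meaning that identical warming could also create an apparent difference in resting connectivity, especially if the affected limb touches the pad.

Before adding injured animals, measure the skin-to-pad temperature throughout a full session with an MR-compatible probe. If it exceeds about 38 to 39 °C, cap it there, supply the remaining heat with warmed bore air, and collect the reference under those conditions.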